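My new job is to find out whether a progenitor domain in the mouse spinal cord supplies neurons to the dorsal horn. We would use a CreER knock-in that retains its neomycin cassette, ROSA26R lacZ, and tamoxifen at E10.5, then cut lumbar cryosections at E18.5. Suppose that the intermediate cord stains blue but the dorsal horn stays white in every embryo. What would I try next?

I would be judging ancestry through a stand-in, several days removed from the event I care about. Whenever a record has to be written in one cell and read out in its offspring, it can come up empty because it was never written, or because it is no longer being read. Repeating the experiment unchanged repeats either failure.

The writing here is excision by Cre, and the reading is lacZ expression. Blue intermediate cord would show that both worked for some cells, but dorsal horn neurons might come from progenitors that my pulse missed, or might express the reporter poorly. Moving on to another candidate domain could mean abandoning the right one.

So white tissue wouldn't yet exclude a contribution. I would first remove the neomycin cassette, which can reduce labeling, and compare pulses at E8.5, E9.5 and E10.5, checking that recombination precedes the birth of these neurons. That takes priority because, in the adult forebrain, ROSA26R labels most neurons when the driver is suitable.

If the horn stayed white, I'd question the reporter. It seems to overlook some late embryonic neurons in Fgf8-CreER and Fgf17-CreER forebrain lineages. The cause is unknown and findings vary between labs, so for spinal cord this is only a suspicion. To test it, I'd make a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping ROSA26R to show the progenitors that Tau cannot. With the same dosing and lumbar levels at E18.5, dorsal horn neurons seen only in the Tau cross would indicate that ROSA26R had missed them.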